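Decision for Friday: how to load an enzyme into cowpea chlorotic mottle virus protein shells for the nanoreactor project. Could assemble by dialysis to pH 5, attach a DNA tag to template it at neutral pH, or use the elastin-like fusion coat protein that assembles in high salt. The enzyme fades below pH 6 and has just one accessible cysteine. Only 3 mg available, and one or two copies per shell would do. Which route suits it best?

The DNA tag is the best fit. It keeps the enzyme at neutral pH, uses the single cysteine for a defined attachment, and tends to give one or two copies per shell because the cargo itself nucleates assembly. Dialysis to pH 5 would cost activity and load by chance, and those shells come apart on returning to neutrality.

Two things need checking before Friday. This route usually gives shells around 20 nm across with a cavity of roughly 10 nm, so the enzyme has to fit. The cysteine must also be dispensable, which treating 20 µg with N-ethylmaleimide and assaying will show.

If both pass, a sensible pilot uses 0.5 mg:

1. Reduce the enzyme with TCEP, desalt, and react with a three- to fivefold excess of maleimide oligo, about 20 to 50 bases long, at pH 7 overnight at 4 °C.
2. Remove free oligo by anion exchange. This matters most, because leftover DNA templates shells with no enzyme.
3. Titrate RNA-free coat protein at about 60, 120 and 240 subunits per conjugate, dialyzing overnight in the cold into 50 mM Tris pH 7.5, 100 mM NaCl and 5 mM magnesium chloride. If assembly is poor, anneal the complementary strand to add charge.
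4. Purify on Superose 6, confirm shells by negative stain, and estimate loading by gel densitometry, assuming 60 subunits per small shell.
5. Compare activity with the free conjugate, so that effects of tagging aren't mistaken for confinement.

If the cysteine is essential, light lysine coupling is the easy substitute, though the product is more heterogeneous. If the enzyme is too large, a longer nucleic acid may favor the 28 nm shell. The elastin-like fusion becomes the better choice if DNA inhibits the enzyme or the charged interior disturbs the substrate, provided the enzyme tolerates roughly 2 M NaCl and can be tethered to the coat protein.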